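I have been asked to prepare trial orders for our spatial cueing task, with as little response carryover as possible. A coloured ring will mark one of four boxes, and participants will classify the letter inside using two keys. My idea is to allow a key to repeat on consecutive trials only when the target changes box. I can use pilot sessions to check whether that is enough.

Checking consecutive trials is standard, but overlooks older responses. In sparse colour pop-out, those prime other positions although the latest hardly does. Cueing could conceivably behave similarly. Whether or not blurring position memories are responsible, I need the same check.

I'll calculate each pilot participant's switch-minus-repeat times at changed boxes, for lag 1 and lags 2–8 pooled. Unless both group intervals exclude meaningful carryover, I'll compare whole-history models with distance-graded, complete and zero transfer by AIC, then choose the orders with the least carryover under the winner.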